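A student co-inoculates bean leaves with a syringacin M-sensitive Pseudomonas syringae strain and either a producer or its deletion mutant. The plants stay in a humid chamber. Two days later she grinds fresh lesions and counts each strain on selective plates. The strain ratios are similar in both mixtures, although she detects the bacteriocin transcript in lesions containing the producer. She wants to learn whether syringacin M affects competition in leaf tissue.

Question 1: How do matching ratios arise when the gene is active?

Answer: Producers in moist tissue probably keep syringacin M inside, having no known lysis gene for it. Their neighbours then meet little of it. Stronger induction is unlikely to help, since mitomycin C elevates the transcript, yet neither it nor UV is known to yield suppression in co-culture.

Question 2: What should she change?

Answer: She should dry the established mixed population to release the protein, then allow regrowth. She excises two-day-old lesions, keeps them over saturated MgCl₂ (about 33% relative humidity) for two days, mists them, and holds them for two more at 100% humidity and 25°C. Rewetting plays the role that fresh medium does for plate cultures.

Question 3: What would demonstrate a bacteriocin effect?

Answer: The value log10(sensitive CFU with mutant / sensitive CFU with producer) should become positive after the cycle while staying near zero in undried lesions. She needs the mutant because desiccation is lethal anyway. Evidence is limited to one strain pair on discs and in detached tissue, so intact plants need their own test.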